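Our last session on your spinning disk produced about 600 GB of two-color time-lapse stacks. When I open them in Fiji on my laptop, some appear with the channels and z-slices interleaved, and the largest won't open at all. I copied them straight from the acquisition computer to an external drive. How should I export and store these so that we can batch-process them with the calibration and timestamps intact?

Keep the native files as your archive and make OME-TIFF working copies. Your data are probably fine: interleaving usually means Fiji missed the dimension metadata, and the largest files probably exceed your memory.

1. Copy the complete acquisition folders, including companion metadata files, to backed-up server storage without renaming anything. Verify checksums before deleting the originals. Avoid FAT32 drives, which cannot hold files over 4 GB.
2. Open files with the Bio-Formats Importer, choosing Hyperstack and "Use virtual stack" so that planes load on demand.
3. If a file remains interleaved, use Stack to Hyperstack with your known channel, slice and frame counts. Try xyczt if the colors alternate every plane.
4. Export one OME-TIFF per position from the acquisition software or bfconvert, using BigTIFF, the original bit depth and lossless compression. OME-Zarr is better for very large datasets if your tools support it.
5. Check pixel size, z-step and timestamps on one export before converting the rest. Save the per-plane times to a CSV as well, because processing often drops them and actual intervals can differ from those requested.
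6. Batch-process with a macro that imports through Bio-Formats, ideally on a workstation with an SSD and 64 GB or more of RAM.

If a file won't open even virtually, compare its size with the original and recopy it.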